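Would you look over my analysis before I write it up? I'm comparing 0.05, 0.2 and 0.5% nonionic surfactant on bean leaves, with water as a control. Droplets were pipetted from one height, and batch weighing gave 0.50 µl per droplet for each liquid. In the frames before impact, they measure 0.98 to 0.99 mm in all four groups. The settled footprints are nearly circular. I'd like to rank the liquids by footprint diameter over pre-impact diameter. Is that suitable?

Go ahead and rank them by that ratio, the standard spreading factor. It becomes misleading when pipetted surfactant droplets contain air, because they then look larger than their liquid volume warrants. If this happens mostly in the stronger solutions, their scores can drop even though they wet more leaf.

Your measurements exclude that problem. A weighed volume of 0.50 µl corresponds to a diameter of (6V/π)^(1/3) = 0.985 mm. Your filmed droplets match this at every concentration, and they match the water controls too. With equal starting diameters and round footprints, the ratio and the wetted area tell the same story.

Choose one time after impact by which all the footprints have settled, and calculate β = D/D₀ for each droplet. Summarise each liquid with a mean and confidence interval, allowing for droplets that shared a leaf. Then give the change from each concentration to the next, since the last addition of surfactant may bring little benefit. In the write-up, state the volume and release height, and present the result as single-droplet spreading on bean leaves.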